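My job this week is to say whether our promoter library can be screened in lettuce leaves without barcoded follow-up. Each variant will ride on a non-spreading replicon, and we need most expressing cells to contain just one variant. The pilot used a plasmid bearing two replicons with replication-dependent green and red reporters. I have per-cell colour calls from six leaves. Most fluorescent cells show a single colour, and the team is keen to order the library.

A single-coloured cell can have several founders, especially when one colour founds most lineages. That can happen even with both replicons on one plasmid, since linkage only equalises delivery. I therefore need the colour share and founder mean together before I can judge the screen.

For each leaf, I'll tally green-only G, red-only R and double B. Under independent Poisson founding, green contributes a mean of ln(1 + B/R) and red contributes ln(1 + B/G). The total is λ, and each term over λ is that colour's share.

The number we actually need is the fraction of expressing cells with exactly one founder, λ/(exp(λ) − 1). At λ = 1 it is 58%, but at λ = 2 it is only 31%. Converting the double fraction with assumed equal shares can cause that twofold error, which would reverse my recommendation.

I'll resample whole leaves to put an interval on the single-founder fraction. If it is too low, I'll test a tenfold dilution before promising that as a remedy, because founder number may barely follow dose.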